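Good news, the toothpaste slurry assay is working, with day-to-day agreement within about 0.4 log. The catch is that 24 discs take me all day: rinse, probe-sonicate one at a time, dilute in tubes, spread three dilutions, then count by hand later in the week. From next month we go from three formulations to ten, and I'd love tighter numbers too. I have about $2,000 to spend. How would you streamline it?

I'd switch to batch sonication, multichannel dilutions and drop plating, which should make roughly 80 discs manageable in a day.

- Spend about $600 to $900 on an ultrasonic bath. Put rinsed discs in capped tubes with 1 to 2 mL of neutralizing diluent, vortex for 30 seconds, sonicate together for five minutes, and vortex again. Keep the water level fixed and cool, and randomize rack positions because baths have uneven power.
- Spend about $400 to $700 on an eight-channel pipette covering 10 to 100 µL. Dilute 20 µL into 180 µL in 96-well plates, mixing well and changing tips at every step.
- Spot 10 µL drops of six dilutions in triplicate on well-dried square plates, with several discs per plate. Count spots with about 3 to 30 colonies. For strong formulations, also spread 100 µL undiluted to preserve your detection limit.
- Photograph plates on a fixed phone stand while colonies are still small, and count with OpenCFU or Fiji, checking a subset by hand. Put the remaining money toward a multi-tube vortex adapter and consumables.

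Before switching, compare bath and probe on about six discs each, for both control and treated biofilms, and plate each suspension both ways. Agreement within about 0.2 to 0.3 log, with similar log reductions, is good enough. If the bath recovers less, add glass beads or extend to ten minutes. Failing that, keep the probe, since the plating changes still save hours.

If you use sucrose-grown Streptococcus mutans and harvest hours after the first exposure, also check each formulation's suspension under the microscope. Xylitol, and possibly fluoride, can make these biofilms resist sonication, though brief exposures may not. Leftover clumps plate as single colonies and exaggerate killing. Give every group the shortest routine that disperses the most resistant one without lowering control counts.

Your 0.4 log agreement is already respectable. To tighten comparisons, run all ten formulations each day with three or four discs apiece, repeat on three days, and calculate reductions against same-day controls. That means only about 35 to 45 discs daily and cancels much of the day effect. Make slurries fresh and move discs in a rack so exposure times match.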